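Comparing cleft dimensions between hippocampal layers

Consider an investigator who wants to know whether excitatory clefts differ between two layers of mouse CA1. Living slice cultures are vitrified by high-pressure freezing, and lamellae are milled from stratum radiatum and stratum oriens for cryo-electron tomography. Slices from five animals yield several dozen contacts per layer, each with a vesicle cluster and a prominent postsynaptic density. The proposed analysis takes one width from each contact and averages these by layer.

Whether a simple average is appropriate depends on the history of the specimen. Breaking up tissue to isolate terminals can leave a bouton attached to an unsealed fragment of its partner. Such contacts may be wider than native ones by nearly a third despite a normal-looking density, and must be tabulated apart from those with closed postsynaptic compartments. In this example, the synapses were immobilized within the tissue before any milling. A spine that ends at the lamella surface was cut after freezing, when its membranes could no longer drift apart. The proposed average is therefore appropriate.

The investigator segments both membranes, samples their perpendicular separation across the contact, and records the mean. Contacts blurred by the missing wedge are excluded under a rule applied equally to both layers. One distance convention, such as bilayer center to bilayer center, is stated and used throughout.

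Widths are then averaged by layer within each animal. The five paired differences provide the estimate and its confidence interval, and the result can be read as a comparison of intact synapses in cultured slices.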